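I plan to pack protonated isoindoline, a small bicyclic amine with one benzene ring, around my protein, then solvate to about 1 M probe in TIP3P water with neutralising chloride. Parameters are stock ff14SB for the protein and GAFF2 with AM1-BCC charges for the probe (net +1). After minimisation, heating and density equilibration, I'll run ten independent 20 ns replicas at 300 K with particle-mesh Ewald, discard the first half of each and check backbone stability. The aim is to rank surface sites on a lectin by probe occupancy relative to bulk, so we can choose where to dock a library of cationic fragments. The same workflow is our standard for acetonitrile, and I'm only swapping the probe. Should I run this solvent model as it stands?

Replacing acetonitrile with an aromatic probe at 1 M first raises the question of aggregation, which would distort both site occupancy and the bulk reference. The positive charge protects against this only if repulsion outweighs the attraction between rings. Neutralisation brings about 1 M chloride, giving a screening length near 0.3 nm, while neighbouring probes average only 1.2 nm apart and start closer still in the packed shell. Two rings can also stack with their ammonium groups pointing away from each other. Charge is therefore no guarantee of mixing.

These estimates cannot tell fleeting pairs from lasting stacks. That had to be tested in simulation, and the finding is that protonated isoindoline near 1 M in GAFF2 and TIP3P tends to stack enough to mix unevenly, although the evidence is thin. A stack resting on the lectin would score as a hotspot, and neither a stable backbone nor agreement among replicas would expose it.

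I would not launch production as it stands. Run a short pilot and inspect the ring-centre radial distribution for a strong peak around 3.5–6 Å with persistent stacks. If they appear, add an uncharged dummy atom at each benzene ring centre, with dummy–dummy Lennard-Jones parameters Rmin = 12 Å and ε = 0.0001 kcal/mol, and zero its interactions with all other atom types. Start the ten replicas once a repeat pilot shows that the stacking peak has gone.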